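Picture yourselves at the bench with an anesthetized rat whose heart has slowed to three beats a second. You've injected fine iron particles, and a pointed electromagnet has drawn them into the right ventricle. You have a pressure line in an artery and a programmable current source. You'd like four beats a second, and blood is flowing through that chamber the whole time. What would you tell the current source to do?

Most of you want to leave a little field on so that the iron stays put. It will stay, and you'll get hardly any paced beats. You'll have the same trouble if you switch off for only a moment.

Think about knocking on a door. You have to lift your knuckles between knocks. We think these particles likewise have to loosen before they can hit the wall again, although that explanation is an inference.

So finish collecting first, with steady current through the injection and for 30 to 60 seconds beyond. Then double that current for a square pulse of 40 milliseconds, and give nothing at all for the remaining 210. Measure that zero, and choose a core that doesn't stay magnetized.

Watch whether the pressure beats follow, because your ECG will be full of artifacts. You may get ten seconds or so before capture fades, probably as blood carries the iron away. Accept that loss. We don't know the ideal gap, but start with the field absent for most of every cycle.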